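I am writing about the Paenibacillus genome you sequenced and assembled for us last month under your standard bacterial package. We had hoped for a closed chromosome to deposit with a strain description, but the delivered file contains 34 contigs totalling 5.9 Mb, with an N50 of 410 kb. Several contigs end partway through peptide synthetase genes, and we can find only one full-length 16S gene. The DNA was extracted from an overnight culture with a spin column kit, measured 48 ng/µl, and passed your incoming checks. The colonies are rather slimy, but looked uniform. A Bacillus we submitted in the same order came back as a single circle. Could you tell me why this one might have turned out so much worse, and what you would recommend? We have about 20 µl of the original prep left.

The most likely cause is that we obtained too few long reads to span this genome's repeats. Paenibacillus often has ten or so rRNA operons, plus repetitive peptide synthetase genes, which explains both the breaks and the single, probably collapsed, 16S. Spin columns shear DNA, and slime polysaccharide can carry over and impair sequencing despite a good concentration. Your Bacillus probably gave cleaner DNA and had easier repeats.

We should first check read lengths, depth and the assembly graph. Plenty of reads over 10 kb would justify simply reassembling with Flye, while short or sparse reads call for new DNA. The same check would reveal a mixed culture, which is less likely.

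For a new prep, I recommend the following:

- Grow a single colony in low-sugar medium, such as LB if it grows well, and harvest in mid log phase, before slime accumulates.
- Wash the pellet twice in 1 M NaCl, then in buffer, and lyse with lysozyme and proteinase K.
- Use a gravity-flow genomic column, or CTAB if slime persists, without vortexing.
- Send 2 to 3 µg by Qubit, mostly above 20 kb, with A260/230 near 2.

About 100× nanopore coverage should close it, with PacBio HiFi as the fallback. Keep the remaining 20 µl for 16S Sanger sequencing or Illumina polishing, as cleanup cannot restore length. A good draft is generally acceptable for a strain description if time is short.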